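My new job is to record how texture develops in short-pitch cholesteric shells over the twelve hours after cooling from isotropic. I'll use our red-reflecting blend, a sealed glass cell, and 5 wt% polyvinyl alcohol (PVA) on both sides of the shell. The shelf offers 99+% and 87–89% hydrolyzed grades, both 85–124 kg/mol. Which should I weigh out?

Habit favours the second, as it's more surface-active. But that tells me how well it helps make a shell, and I need it to stay put while the liquid changes state. Affinity could become a liability if bits of stabilizer dissolve in the disordered phase and get squeezed out by the ordered one, uncovering the surface.

For me, those bits would be acetate groups, plentiful in the 87–89% grade. That's only a hypothesis, but the failure is real. At this concentration, shells can look fine while hot and burst within seconds of re-entering the cholesteric phase. Long chains don't save them. I'd have twelve hours of debris on film.

So the thermal program decides it: 99+%, dissolved at 90–95 °C, at 5 wt% inside and out. The shells should stay intact, with anchoring tangential right up to clearing. I give up the switch to focal conic domains on heating, which I don't need.

Before the overnight run, I'll count a small sample, approach clearing at 0.3 K/min, start the camera, cool and recount, looking for birefringence that rises evenly instead of in bright islands.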